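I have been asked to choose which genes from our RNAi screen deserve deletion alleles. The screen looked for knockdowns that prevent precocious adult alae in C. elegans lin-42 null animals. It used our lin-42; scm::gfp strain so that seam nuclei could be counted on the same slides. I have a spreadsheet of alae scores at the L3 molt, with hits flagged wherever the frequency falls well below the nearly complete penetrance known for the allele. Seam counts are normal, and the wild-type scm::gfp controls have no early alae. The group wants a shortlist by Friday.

Every flag depends on the screening strain making early alae when nothing is knocked down, and I doubt that it does. Integrated multicopy scm::gfp can nearly erase that phenotype in a lin-42 null, so an inert clone could look like an excellent hit. Our controls would miss this. Wild type has no precocious alae to lose, and suppressed mutants still have 16 seam cells per side.

Before ranking anything, I need to do the following.

1. I will score the unmarked null by DIC beside the screening strain, both on empty vector. Each animal goes down as having absent, partial or complete alae. This matters most, because it tells me whether the screen had a phenotype to suppress.

2. I will hatch all eggs onto food at low density, since starvation also suppresses lin-42 defects. I will follow some individuals to confirm that vulval invagination marks the L3 molt. Roughly three quarters of nulls arrest young, so I must plate over four times what I intend to score.

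3. I will compare both the any-alae and complete-alae fractions with Fisher's exact test. About 20 animals per strain will expose a collapse, whereas estimating a fraction near one half within ten percentage points takes about 100.

4. If the strains differ, I will retest the clones in unmarked animals and keep the GFP strain for counting nuclei. Should we want a marker on the same slide, elt-5::his-24::mCherry is my first choice because it appears to spare the phenotype, though it gets the same check.

5. I will shortlist only genes whose knockdown reduces alae without a reporter present.

The evidence for this interference rests on one null allele, so our own baseline has the final say. On Friday I can offer a retesting schedule, but the present flags do not justify making deletions.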